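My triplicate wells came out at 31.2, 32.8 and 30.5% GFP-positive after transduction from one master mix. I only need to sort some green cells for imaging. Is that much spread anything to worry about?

No, that spread is nothing to worry about. Your wells average 31.5% with a standard deviation of about 1.2 percentage points, which is ordinary variation from pipetting, seeding and counting. Go ahead and sort.

Around 30% is also a useful level. If this is a lentiviral or retroviral vector, most green cells should carry a single integration, and you have plenty to collect. Pool the three wells unless you need them as separate replicates, and sort at least 72 hours after transduction so that expression has had time to develop.

Resuspend the cells at roughly 2 to 5 million per ml in PBS with 2% serum and 1 mM EDTA, keeping at least 300 microlitres if numbers are small. Filter them just before sorting, add a viability dye, and bring untransduced cells to set the GFP gate. A 100 micron nozzle suits most cultured lines. Gate on live singlets and take the clearly positive cells. If GFP is fused to a protein, leave out the brightest few percent, since overexpression can distort localization.

Collect into complete medium, and sort about twice as many cells as you need to allow for losses. Around 10,000 to 20,000 per well is a reasonable start for an eight-well chamber slide. Coat the glass if your cells attach poorly, and give them a day or two to recover before imaging. Keep the spares growing so that another imaging session won't need another sort.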